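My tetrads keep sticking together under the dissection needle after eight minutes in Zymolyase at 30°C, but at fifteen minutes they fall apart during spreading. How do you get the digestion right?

Try eleven minutes, or better, halve the enzyme and sample at 15, 20 and 25 minutes, since slower digestion widens the window. Stop each sample on ice by gently adding several volumes of cold 1 M sorbitol. Under the microscope, you want the ascus wall mostly gone, with the four spores still together in a loose diamond.

Handling may be half the problem, because digested tetrads break easily. Don't vortex or use a spreader. With a cut tip, put 10 to 15 µl on a dry plate and tilt it so the drop runs in a line.

For stubborn tetrads, rest the needle on them and tap the stage, or return after twenty minutes, as digestion continues somewhat on the plate. Single-use enzyme aliquots and cultures of the same age keep the timing reproducible.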